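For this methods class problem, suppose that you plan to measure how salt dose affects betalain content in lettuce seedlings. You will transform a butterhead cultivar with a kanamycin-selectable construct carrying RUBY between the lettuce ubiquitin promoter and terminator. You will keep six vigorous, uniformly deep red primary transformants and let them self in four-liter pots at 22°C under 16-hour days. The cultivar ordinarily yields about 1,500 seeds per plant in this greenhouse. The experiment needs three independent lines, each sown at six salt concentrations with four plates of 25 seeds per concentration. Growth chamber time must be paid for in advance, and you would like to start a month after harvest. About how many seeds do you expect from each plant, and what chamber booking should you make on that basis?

Let's start with what we need. Each line takes 6 × 4 × 25 = 600 seeds. With a single insertion locus, three quarters of the selfed progeny carry RUBY, so obtaining 600 carriers would take about 600/0.75 = 800. Against 1,500 seeds per plant, that looks comfortable.

But does that yield apply to our plants? It comes from the same cultivar and greenhouse, and neither the pots nor the temperature looks limiting. Ours, though, will have been through tissue culture and will be making a great deal of pigment. An occasional sterile regenerant or damaging insertion is tolerable, since we need only three of six lines.

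The pigment is harder to dismiss because all six share it. RUBY diverts tyrosine into betalain, and a ubiquitin promoter should be active in flowers and developing seeds as well as leaves. By choosing uniformly deep red plants, we are selecting for strong expression. If that impairs pollen, fertilization or seed filling, our spare lines could fail together.

Doesn't their vigor reassure us? It shows that the leaves tolerate the load, but a healthy rosette can still become a sterile plant. Reduced fertility is only a risk we have inferred, yet the figure of 1,500 comes from plants that never faced it. Fresh lettuce seed can also be dormant, so a count alone could overstate what we can use a month later.

So we can't defend a numerical forecast. We should treat 1,500 as the optimistic case and expect fewer, possibly almost none, with little confidence about the size of the shortfall. We should make no paid booking yet. At harvest, we count filled seeds and germinate a small sample, then pay for 3 × 6 × 4 = 72 plates once three lines each have about 800 germinable seeds and give red seedlings. Meanwhile, we keep a few paler transformants as a fallback.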